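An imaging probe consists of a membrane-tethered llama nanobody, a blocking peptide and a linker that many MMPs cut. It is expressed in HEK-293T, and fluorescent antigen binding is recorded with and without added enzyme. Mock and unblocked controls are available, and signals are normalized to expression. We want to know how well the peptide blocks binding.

Let intact probe have relative activity m, and let fraction f be already cut. Then

L = (undigested − mock)/(unblocked − mock) = f + (1 − f)m.

Thus L measures blocking only when f approaches zero. HEK-293T expresses MMP-2, -11, -15, -16 and -17, which can push f near one. Marimastat only reduces f, so express the probe in cells with all five genes knocked out. Evidence is sparse and laboratories disagree, so estimate m using a length-matched 3C linker, which these cells cannot cut, and check that L matches it.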